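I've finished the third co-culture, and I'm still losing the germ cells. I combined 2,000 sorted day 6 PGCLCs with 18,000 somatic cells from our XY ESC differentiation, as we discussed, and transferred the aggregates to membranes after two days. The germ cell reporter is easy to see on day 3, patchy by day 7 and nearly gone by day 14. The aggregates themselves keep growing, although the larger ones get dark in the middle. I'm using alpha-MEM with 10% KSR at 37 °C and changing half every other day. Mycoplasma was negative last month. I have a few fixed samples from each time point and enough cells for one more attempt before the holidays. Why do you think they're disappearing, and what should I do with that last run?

My best bet is that your somatic cells aren't forming enough Sertoli cords to support the germ cells, while off-target cells keep growing. The dark centres suggest that hypoxia adds to the loss. The reporter may also be misleading you, because Blimp1 and Stella reporters normally fade as germ cells mature.

Before using the last cells, section your fixed samples. Stain for DDX4 with the reporter and cleaved caspase-3, and for SOX9 and AMH with FOXL2 and laminin. Include OCT4 at day 3, when DDX4 may still be weak.

Few cords, or abundant FOXL2, with germ cells dying throughout would implicate the somatic cells. Death mainly in the centre, with survivors at the rim, points to oxygen. Plenty of DDX4-positive, reporter-negative cells inside cords at day 14 means the culture is working and you should carry on.

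Unless you see that last result, I would sort the somatic cells for your gonadal reporter or marker, and run three groups of at least six aggregates. Keep one at your current conditions, make the second with sorted cells at the same numbers, and make the third with sorted cells at half size, using 1,000 PGCLCs and 9,000 somatic cells. If you can get E12.5 testis somatic cells, add them as a positive control. Survival only with those would place the fault in your differentiation, while failure there too would implicate the PGCLCs or medium.

Use 10 µM Y-27632 for the first day of aggregation, and keep only a thin film of medium over the tissue on the membrane. I would move all groups to 34 °C after transfer, although temperature alone is unlikely to explain such early loss. Fix on days 7 and 14, and count DDX4-positive cells.

If the stains show almost no Sertoli cells and you have no primary tissue, postpone the co-culture and spend the time correcting the differentiation. If yours is based on the fetal ovarian somatic cell protocol, even XY cells become granulosa-like unless WNT is inhibited. Add 20 µM IWR1 from day 4, keep BMP4 at 20 ng/mL and FGF9 at 2 ng/mL, and check for AMH around day 8. Even good Sertoli-like cells may not build cords without native tissue, so test that before committing your PGCLCs.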